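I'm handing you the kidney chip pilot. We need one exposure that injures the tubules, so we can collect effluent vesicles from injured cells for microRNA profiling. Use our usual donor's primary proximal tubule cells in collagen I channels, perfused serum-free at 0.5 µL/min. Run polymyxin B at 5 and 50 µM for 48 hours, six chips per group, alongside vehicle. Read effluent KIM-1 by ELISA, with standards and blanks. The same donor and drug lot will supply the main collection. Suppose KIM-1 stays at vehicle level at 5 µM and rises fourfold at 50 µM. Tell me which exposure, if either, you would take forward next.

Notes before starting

All I need from this pilot is one exposure that injures the tubules and still gives effluent worth collecting. At 0.5 µL/min, each chip yields about 1.4 mL over 48 hours, ample for the ELISA. With flow matched between groups, a fourfold difference in concentration is a fourfold difference in KIM-1 released.

Could the drug be faking that signal? Polymyxin B is cationic and sticky, and blanks wouldn't reveal an effect on antibody binding. But 50 µM is only around 65 µg/mL before sample dilution, and a washed sandwich assay gives a small peptide little opportunity to bridge two specific antibodies. Meanwhile, proximal tubule cells accumulate polymyxin, are damaged by it and shed KIM-1 when hurt. Injury is much the simpler explanation. Serum-free culture and shear might raise the baseline, but the vehicle chips share both.

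Could 5 µM be causing damage I can't see, or be partly lost to tubing and collagen? Either is possible, but neither gives me a reason to collect at a dose with no evidence of injury. Losses would matter if I were estimating a clinical threshold. I'm only repeating a nominal exposure in the same system, with the same donor and drug lot, so the response should carry over.

The question I hesitate over longest is whether 50 µM is too harsh, since dying cells release apoptotic bodies and protein-bound microRNA alongside smaller vesicles. KIM-1 can't tell me what fraction survives. Still, a rise gives me no particular reason to suspect a stripped channel, and the request is for vesicles from injured cells, with no requirement that the injury be sublethal. Some death belongs to that state. Hunting for an intermediate dose would spend primary cells on a distinction nobody needs yet.

I'll take 50 µM for 48 hours into the main collection, alongside vehicle and under the same perfusion conditions. If the pilot reads as described across six chips per group, I'm confident enough to proceed without another round.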